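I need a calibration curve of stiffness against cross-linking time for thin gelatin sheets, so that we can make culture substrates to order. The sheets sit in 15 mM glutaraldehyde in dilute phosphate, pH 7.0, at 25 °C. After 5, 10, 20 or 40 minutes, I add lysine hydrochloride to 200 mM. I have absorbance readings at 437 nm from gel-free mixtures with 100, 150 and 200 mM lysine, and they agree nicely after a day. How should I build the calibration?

Your time axis depends on how quickly cross-linking stops, so establish that first. Agreement after a day tells you only that the mixtures finish in the same place. Every mole of lysine hydrochloride carries a mole of chloride, and salt appears to slow the reaction. In conditions like yours, color can develop fastest near 50 mM, and more slowly at 200 mM than at 20 mM. A slow stop would distort your shortest treatments most.

1. Bring the lysine stock to pH 7.0. Prepare replicate gel-free mixtures at 20, 50, 100, 150 and 200 mM, keeping your glutaraldehyde, buffer and temperature. Confirm that the pH holds.
2. Add a mixture containing 50 mM lysine hydrochloride and 150 mM NaCl. If it lags toward the 200 mM curve, salt contributes to the delay.
3. Read baseline-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours. Keep the solutions clear.
4. Call the late absorbance shared by the high doses A∞, and calculate X(t) = A(t)/A∞. Use that denominator throughout, because low doses may never finish reacting.
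5. Select the dose with the highest X within the delay your sheets can tolerate.
6. Quench and wash some sheets, then measure them repeatedly to confirm that stiffness has stopped changing.

Now make the calibration, using an identical quench and wash at every time point, and plot the settled stiffness against time before quenching. Do not force the curve through the untreated value. Even 50 mM for 30 minutes may leave apparent conversion about a quarter short of complete, so some stiffening will occur during the quench.

The evidence for 50 mM is narrow, and diffusion into your sheets could shift the optimum. Color also misses colorless adducts. Since cells will grow on these substrates, assay residual aldehyde directly, and trust that result if it conflicts with the color.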